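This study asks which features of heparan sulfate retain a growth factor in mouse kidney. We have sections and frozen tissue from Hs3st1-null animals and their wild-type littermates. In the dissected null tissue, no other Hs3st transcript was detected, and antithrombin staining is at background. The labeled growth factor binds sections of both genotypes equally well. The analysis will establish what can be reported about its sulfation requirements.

The customary reading would dismiss 3-O-sulfation, yet most of it may survive unseen by either qPCR or antithrombin. Evidence in tissue is lacking here, so we will measure it. Purified heparan sulfate from each genotype will be spiked with carbon-13-labeled standards covering several 3-O-sulfated motifs, digested with heparin lyases I and II, tagged with 2-aminoacridone, and analyzed by LC-MS/MS, including tetrasaccharides. Each amount will equal the native-to-standard area ratio times the standard added. Only structures that disappear will be called dispensable. Persisting and unmeasured structures will be reported as untested.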